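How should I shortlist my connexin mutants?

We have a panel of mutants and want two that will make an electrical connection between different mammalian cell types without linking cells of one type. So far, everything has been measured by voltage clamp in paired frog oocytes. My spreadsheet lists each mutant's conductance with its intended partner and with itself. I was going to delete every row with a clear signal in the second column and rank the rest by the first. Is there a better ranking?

Best answer: Keep those rows for now, because deleting them could cost you a usable protein. A mutant can self-couple in frog oocytes and show no detectable self-coupling in mammalian cells or animals. The reason is unknown, and the evidence is a single variant, so some of your positives may well carry over. Let mammalian measurements sort them.

1. Transfect separate HEK293FT populations with green-tagged or far-red-tagged connexins and plate them together. Cells take up docked junctions, acquiring their neighbour's colour.
2. Run flow cytometry, exclude doublets, and calculate 100 × dual-labelled cells / transfected cells. Use about six replicates each against self, partner, Cx36 and Cx43.
3. Compare with your own known incompatible pairs, expecting a background of a few percent. Inspect membrane localization, since a trapped protein also scores low.
4. Confirm promising combinations by dual patch clamp in Cx43/Cx45 knockout cells.

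Shortlist those that conduct with their partner while unwanted pairings remain at background, then verify them in vivo. Your oocyte recordings remain useful for describing gating and rectification.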